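A DNA-removal column is meant to clean up RNA extracted from sputum. Yet bacterial DNA gets through, probably because tough bacteria survive a buffer designed for human cells. Breaking them with ceramic beads first lets the column work.

Kidney stone cultures have a similar weakness. Brief hand grinding can give a falsely negative result, probably because the few living microbes stay inside coarse fragments. Beating the stone to a slurry can recover them. Both procedures seem to miss whatever remains enclosed.

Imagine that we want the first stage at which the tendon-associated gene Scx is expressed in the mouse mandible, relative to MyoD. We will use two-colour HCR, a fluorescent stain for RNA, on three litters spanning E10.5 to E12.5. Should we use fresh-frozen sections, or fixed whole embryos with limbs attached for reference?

Whole embryos leave a scarce target enclosed, and enclosed targets tend to be undercounted. Dense facial tissue may shelter RNA as stone shelters microbes. Whatever the cause, whole mounts miss early jaw Scx and can falsely place muscle first.

Choose sections, which open the tissue while preserving the positions that beads would destroy. Cut unfixed, frozen heads serially at 12–20 µm, then fix on the slide. Score both genes against no-probe controls in several embryos, going younger until the signal disappears. Accept no whole-mount negative on the strength of glowing limbs or a higher probe dose.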